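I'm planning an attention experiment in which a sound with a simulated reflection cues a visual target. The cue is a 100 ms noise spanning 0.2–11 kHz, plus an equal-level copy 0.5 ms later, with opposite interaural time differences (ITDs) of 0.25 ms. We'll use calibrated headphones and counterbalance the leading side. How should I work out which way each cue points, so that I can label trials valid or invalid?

Most people would ask about ear preference, but counterbalancing spreads that evenly over your conditions. I'd look instead at the need to assign one direction to a mixture whose cues vary with frequency and time. Sampling one region of such a mixture can give the wrong sign, and averaging it can erase the moments an observer relies on.

Your long-term interaural phase favors neither side, while levels at 500–750 Hz favor the lag by roughly 8 dB or more. Yet listeners mostly hear this sound on the leading side. Labels based on that band would exchange valid and invalid trials, making an attentional benefit look like a cost.

Level differences pull toward the lag when they agree across frequency, as they would if your delay equaled your ITD. At 0.5 ms they alternate and seem to exert little net pull. Meanwhile the overlap favors the lead, probably because listeners emphasize timing during rises in each band's envelope.

For delay D and ITD magnitude T, plot 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other over your full frequency range, and you'll see the curves cross repeatedly. Then label a trial valid when its target appears on the leading side.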